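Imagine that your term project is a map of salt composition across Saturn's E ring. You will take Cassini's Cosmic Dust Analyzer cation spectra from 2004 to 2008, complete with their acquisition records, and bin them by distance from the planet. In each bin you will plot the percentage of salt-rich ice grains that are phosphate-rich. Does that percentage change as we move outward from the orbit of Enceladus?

Your plot is going to need two curves, and the reason lies in how a recording begins. Either the impact charge starts it, or an ion species does on reaching the multiplier. Most salt-rich spectra begin the second way, usually with Na⁺. The phosphate-rich grains we recognize mostly begin the first way. Count across the whole class, and the share comes out lower by nearly a factor of three. So a changing mix of triggers between bins could look like changing chemistry.

Start by finding the peaks at 125, 165 and 187 u, give or take one, along with 63 u and any recorded 23 u line. Remember that a Na⁺ trigger removes 23 u, so calibrate those spectra without it.

Now tabulate subtype against trigger. Call the impact-triggered fraction f. The probability that all k phosphate spectra fall in that group by accident is f^k, and if only most do, you sum the binomial tail. One or two spectra won't settle it, so keep your bins wide. Where the modes agree, the usual count serves.

For your first curve, use every salt-rich spectrum in the bin. For the second, use just its N impact-triggered ones, giving a fraction p with standard error √[p(1−p)/N]. Any restricted ratio between salts needs both salts recounted this way.

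Which curve is better? That remains open, since losing sodium may hide phosphate spectra, or phosphate grains may favor the impact trigger. You can test it by trimming impact-triggered spectra just past Na⁺ and sorting them again blind. If the subtypes survive alike, prefer the whole class. If phosphate chiefly disappears, restrict, then hunt for it in ion-triggered spectra outside the class. Around pN(1−f)/f recoveries support restriction, and an empty search favors the whole class.

Finally, draw both curves on the same axes, and claim a radial trend when it appears in both.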